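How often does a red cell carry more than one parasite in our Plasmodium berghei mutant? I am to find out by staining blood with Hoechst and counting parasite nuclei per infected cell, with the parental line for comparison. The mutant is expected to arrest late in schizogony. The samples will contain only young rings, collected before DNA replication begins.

Most people would count each Hoechst spot as one nucleus. I would hesitate over that in schizonts arrested without merozoites, where foci can far outnumber Giemsa nuclei, probably because several segregated chromosome sets occupy one nucleus. My rings, however, will not have started copying their DNA. Each nucleus holds a single set, so Hoechst counts nuclei directly, whatever happens to this line later. I will code the samples, count parasite nuclei in each infected cell with Hoechst alone, and compare the proportions of cells carrying two or more.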